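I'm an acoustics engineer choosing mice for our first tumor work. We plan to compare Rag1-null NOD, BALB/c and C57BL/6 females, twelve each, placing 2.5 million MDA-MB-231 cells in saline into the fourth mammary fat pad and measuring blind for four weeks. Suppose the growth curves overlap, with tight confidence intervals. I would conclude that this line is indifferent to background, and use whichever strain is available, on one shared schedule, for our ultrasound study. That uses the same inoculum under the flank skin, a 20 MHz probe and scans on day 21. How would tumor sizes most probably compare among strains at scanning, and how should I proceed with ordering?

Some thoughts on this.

Rag1 loss removes mature T and B cells but leaves macrophages and natural killer cells, which differ among these backgrounds. Human tumor cells restrain macrophages by presenting CD47 to the receptor SIRPα. The NOD receptor binds human CD47 strongly, the BALB/c version less well and the C57BL/6 version poorly. NOD mice also have weaker natural killer activity and lack complement C5.

Tight, overlapping curves would show that these differences matter little in the fat pad at this dose. However, that site offers blood supply and supportive fat and stroma, which a large inoculum can quickly recruit, plausibly outgrowing innate attack. Under flank skin, the same cells in saline begin in a poorly supplied pocket without matrix. More are likely to die, attracting phagocytes while the survivors are still establishing themselves. Host differences hidden in the fat pad could then set the number of founding cells and the lag before growth, both of which would still show on day 21.

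Imaging itself is a smaller concern, since 20 MHz penetrates adequately for superficial tumors after hair removal. The greater risk is that mixed strains present different sizes, or missing tumors, on a fixed scanning day.

The most probable order is therefore NOD largest, BALB/c intermediate and C57BL/6 smallest, with more failed takes in the last. Confidence is moderate for NOD exceeding C57BL/6 and lower for the size of the gap and the position of BALB/c. Order Rag1-null NOD females for the whole ultrasound study, and confirm the day 21 size in a few flank-injected animals before committing to the schedule.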